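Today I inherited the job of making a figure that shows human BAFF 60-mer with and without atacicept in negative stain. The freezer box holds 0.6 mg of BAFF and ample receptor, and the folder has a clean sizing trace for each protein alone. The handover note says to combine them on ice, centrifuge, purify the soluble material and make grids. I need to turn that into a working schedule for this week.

The words that worry me are "soluble material". With excess atacicept, almost all the BAFF can fall out of solution on ice, and I would end up carefully purifying spare receptor. Seeing a heavy deposit from a bivalent binder and a 60-mer, I might then blame permanent crosslinking and start cloning a monomer. But this deposit dissolves at room temperature with the coated particles intact. The pellet is what I want.

I'll reserve 0.1 mg BAFF for the bare control. For the remaining 0.5 mg, I need 2.5 receptor dimers per subunit, so the receptor mass is 0.5 mg × 2.5 × the molecular weight ratio of dimer to subunit, or about 5.3 mg. Both go into 20 mM HEPES pH 8.2, 130 mM NaCl. A final 175 µl puts me near 3 mg/ml BAFF and 30 mg/ml atacicept.

First I'll cool and rewarm a tiny sample. Only if it refuses to clear will I consider diluting, adding receptor or switching to a monovalent partner.

Assuming it clears, the batch gets an hour on ice and a quick spin at 4°C. I don't have a reliable figure for recovery, so I'll look for BAFF in the supernatant before throwing any away. The pellet goes into the same buffer at room temperature.

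After that, my main risk is chilling it out of habit and precipitating it again. Any clarifying spin, the 24 ml Superdex 200 Increase, its buffer and the collector must all be at room temperature. I'll run at 0.6 ml/min, take the peak ahead of free receptor and stand the tubes in a bench rack. Grids get about 20 µg/ml protein and 2% uranyl formate.

Finally, I want both proteins visible by SDS-PAGE. A near-void peak won't rule out aggregates, so the deciding evidence will be distinct particles around 340 Å across beside controls around 220 Å.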